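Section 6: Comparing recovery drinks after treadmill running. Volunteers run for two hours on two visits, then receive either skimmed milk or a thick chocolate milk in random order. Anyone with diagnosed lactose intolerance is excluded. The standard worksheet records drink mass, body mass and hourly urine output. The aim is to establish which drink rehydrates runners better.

1. Weigh every stool separately from urine for at least four hours. Concentrated milk can be malabsorbed after exercise despite screening, and bowel losses can outweigh urine savings.
2. Subtract urine, stool water, sweat and respiratory losses from water consumed, because subtracting urine alone treats diarrhoea as retained fluid.
3. Estimate stool water at both 75% and 90% of stool mass, since consistency varies. If the winner changes, report the comparison as unresolved.
4. Show each runner's paired results. A few people can drive the mean, and evidence is too limited to predict the winner.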